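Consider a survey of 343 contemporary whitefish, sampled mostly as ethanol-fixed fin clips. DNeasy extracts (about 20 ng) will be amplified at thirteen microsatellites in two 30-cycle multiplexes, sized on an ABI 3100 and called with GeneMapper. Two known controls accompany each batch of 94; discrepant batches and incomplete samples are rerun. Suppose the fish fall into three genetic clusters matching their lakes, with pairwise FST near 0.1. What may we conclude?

Let's ask whether the genotyping could have drawn these three groups for us. We might worry first about allele dropout, stutter or miscalls. Those become serious with scarce or degraded template, but ethanol-fixed fin clips generally give good DNA, and 20 ng supplies thousands of genome copies, so 30 cycles is comfortable. We would expect errors of roughly a percent or two at most. Scattered errors at that level add noise, and they cannot sort hundreds of fish by lake.

A systematic error could do more. If each lake occupied its own plate, a sizing shift could masquerade as private alleles. But we have two known genotypes in every batch, and discrepant batches are rerun. A shift would have to affect the samples, spare both controls and line up with the lakes, which is unlikely.

The controls are less informative about a locus that misbehaves in particular fish. A primer-site mutation can give a repeatable null allele, and whitefish, as salmonids, retain duplicated loci that can complicate scoring. Either could nudge FST, but producing 0.1 from no real structure would take large, lake-specific distortions at several markers or an extreme one at a single marker. Lake-specific nulls would themselves reflect genetic differences. We can spot an influential locus in the same data by checking heterozygote deficits and dropping each marker in turn.

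So we may conclude that the sampled lakes hold three genetically distinct whitefish populations, moderately differentiated, with too little gene flow to have homogenised them. Genotyping error is an implausible explanation for that pattern. The FST alone doesn't tell us when they separated, how many fish migrate today, or whether they are locally adapted or separate species.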